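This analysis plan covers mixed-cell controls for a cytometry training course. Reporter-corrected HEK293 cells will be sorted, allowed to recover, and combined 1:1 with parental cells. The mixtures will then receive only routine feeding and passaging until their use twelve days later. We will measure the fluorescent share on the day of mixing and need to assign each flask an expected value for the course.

A mixture's fluorescent share reflects its starting composition and how quickly each population grows. In freshly transfected, unselected HEK293 cultures, that share declines after 72 hours, probably because delivery sets back the cells that received the editor.

Our corrected cells will have recovered before mixing and will undergo no further transfection. Such cells match parental growth, and their mixtures hold steady over twelve days. We will therefore divide fluorescent cells by all live single cells at mixing and assign that value to each flask without adjustment.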